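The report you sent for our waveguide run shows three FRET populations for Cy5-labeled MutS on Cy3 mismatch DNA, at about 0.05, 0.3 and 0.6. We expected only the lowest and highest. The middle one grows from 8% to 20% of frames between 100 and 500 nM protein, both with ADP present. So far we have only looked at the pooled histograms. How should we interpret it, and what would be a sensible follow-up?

Treat the 0.3 population as unassigned for now. My first suspicion is unbound DNA shifted upward by Cy5 background from free or stuck MutS, which grows with concentration. A second conformation of a single bound MutS should keep a constant ratio to the 0.6 population, so check that ratio, then inspect about fifty traces per concentration.

1. Background raises the red signal (A) without lowering the donor (D), and often persists after Cy3 bleaches. Subtract it well by well if steady, and improve blocking if it builds up with time. If it wanders, require a donor drop by thresholding A × (D − D0)² per trace, where D0 is that molecule's unbound donor intensity, excluding donor blinks and bleaching. This can miss real low-FRET binding, so check rejected 0.3 stretches for small donor steps.
2. Real binding elsewhere on the DNA, including the ends or by a second MutS, gives distinct dwells with opposing donor and acceptor changes. Blocking the ends or adding unlabeled homoduplex competitor should reduce it.
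3. Time averaging gives intermediate values lasting a frame or two at transitions, which become more frequent with more protein. Faster imaging should shrink it.

For the next run, compare mismatch DNA with an otherwise identical homoduplex at 100, 250 and 500 nM in ADP. Finish by washing and repeating 100 nM, since a larger middle peak the second time points to accumulated protein. If the state shows true FRET steps and requires the mismatch, add 1 mM ATP to see whether it leads to sliding clamp formation.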